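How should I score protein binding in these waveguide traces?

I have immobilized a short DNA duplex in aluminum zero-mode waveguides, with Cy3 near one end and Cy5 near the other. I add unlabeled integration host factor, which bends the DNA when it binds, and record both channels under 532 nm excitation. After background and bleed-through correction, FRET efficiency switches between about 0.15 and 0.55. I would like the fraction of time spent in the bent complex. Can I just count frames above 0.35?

Best answer: Yes, that cutoff is midway between your two states and suits this experiment.

Efficiency cutoffs become unreliable in waveguides when the protein in solution carries the acceptor. That protein can stick to the surface and add a wandering red signal, even under green excitation alone. Efficiency then rises although the donor has not dimmed, and you need a score that requires a donor drop.

Your protein is unlabeled, and both dyes are on the DNA. Any protein that settles on the walls contributes no acceptor light, so that source of false events is absent.

Remove frames in which either dye has blinked or bleached. For the rest, calculate E = A/(A + D) from the corrected acceptor and donor intensities, and call a frame bound when E exceeds 0.35. Divide the number of bound frames by the number of usable frames to get your occupancy. Finally, plot the assignments over a few traces to confirm that the two channels step in opposite directions at each transition.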